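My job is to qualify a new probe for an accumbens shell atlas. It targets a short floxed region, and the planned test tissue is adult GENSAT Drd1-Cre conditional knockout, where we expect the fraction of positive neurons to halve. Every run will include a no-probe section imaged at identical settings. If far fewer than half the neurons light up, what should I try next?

The usual worry with adult brain is autofluorescence, but the no-probe section will show me that.

What bothers me is that the expected answer depends on one marker keeping to one cell type. Such reputations come from limited surveys, and any overlooked population gets lumped with the intended one. NG2 is used to count dividing myelin-cell precursors, for instance, yet it can label dividing microglia, the brain's immune cells, as well.

Here the overlooked population would be the D2 neurons that are supposed to supply my positive half. This driver can eliminate a floxed mRNA from most of them in the shell. Early recombination might explain that, as might indirect downregulation, and I can't assume that a finding for one gene holds for mine. Still, I could end up rejecting a good probe as insensitive.

So before redesigning anything, I'll run Cre-negative, conditional and germline-null sections together, with Drd1 and Drd2 co-labels. If D2 cells label well without Cre and poorly with it, the shortfall lies in the mouse. I'll read both populations against the null, because even a probe aimed at deleted exons can call about a fifth of null cells positive. If the null gives signal, I'll check whether the probe extends into retained exons, and look for truncated transcripts by RT-PCR across the deletion.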